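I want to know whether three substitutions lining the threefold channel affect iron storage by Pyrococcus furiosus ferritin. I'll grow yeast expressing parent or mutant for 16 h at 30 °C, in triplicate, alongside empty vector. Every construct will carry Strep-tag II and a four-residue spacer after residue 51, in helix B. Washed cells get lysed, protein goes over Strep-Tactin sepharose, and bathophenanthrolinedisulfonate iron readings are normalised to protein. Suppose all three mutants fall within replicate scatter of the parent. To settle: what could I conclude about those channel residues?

Let's sketch where the tag lands. Having 24 tags needn't be a problem if they sit on exposed ends, but helix B belongs to the four-helix bundle that holds the ferroxidase centre. In this ferritin, Glu50 and His53 are iron ligands, about one helical turn apart. Inserting after residue 51 puts twelve extra residues, including the tag's proline, directly between them. We should expect that to wreck the site, and possibly folding and cage assembly too.

Does sharing the tag cancel the damage? Only if the parent still stores enough iron for a channel mutation to change it. Here we would probably be comparing four crippled proteins. Strep-Tactin can recover tagged subunits without their being functional, and adventitious iron or slow background mineralisation could give similar low readings throughout. Even exceeding the empty-vector signal wouldn't establish normal loading.

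So we could conclude essentially nothing about the channel residues, because the match most likely reflects a disabled parent. We should move the tag to the outward-facing N terminus, confirm 24-mer assembly by size exclusion or native gel, and check that the tagged parent loads iron comparably to untagged ferritin. Then we can remake and compare the three mutants.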